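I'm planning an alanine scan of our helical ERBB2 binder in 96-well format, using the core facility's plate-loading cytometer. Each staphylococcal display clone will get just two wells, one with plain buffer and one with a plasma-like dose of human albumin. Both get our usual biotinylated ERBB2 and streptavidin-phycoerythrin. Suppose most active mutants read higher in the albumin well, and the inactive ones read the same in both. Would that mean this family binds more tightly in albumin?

I couldn't conclude that. Paired wells and a plate loader leave the staining chemistry unchanged, and with this chemistry albumin can boost the signal even from unrelated ERBB2 binders. My inactive mutants offer no reassurance, because the boost appears only where target is bound. The parent can't tell me whether the effect is peculiar to this family either.

Each plate therefore needs an unrelated protein that binds ERBB2 but not albumin, in both conditions. If it gains signal while the inactive clones stay at background, the baseline has moved. Mutants that gain with it have kept their binding, though they could still be weakly competed. Any that lose signal while it gains are competition suspects. I won't turn the well ratios into affinity scores, since different binders needn't gain by the same factor.

For mutants worth a full curve, I'll run that reference and a non-binder throughout, including 0, 300 and 600 µM albumin at fixed ERBB2. Affinity claims will wait for surface plasmon resonance, and my spreadsheet column will read "retains binding in albumin."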